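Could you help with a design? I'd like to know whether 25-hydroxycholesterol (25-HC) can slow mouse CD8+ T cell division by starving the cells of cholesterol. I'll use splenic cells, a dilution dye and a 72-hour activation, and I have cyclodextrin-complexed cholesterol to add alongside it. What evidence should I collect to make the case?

You will presumably try to restore division with the cholesterol, so consider what else that addition could change. Putting back a product tests for shortage only while production remains inhibited. If it also relieves the inhibition, the product gets credit for whatever the revived pathway does. You could then blame cholesterol starvation for an arrest caused by, say, a lack of isoprenoids.

In activated human CD4+ cells, soluble cholesterol reverses the repression of SREBP-2 targets by 25-HC. The reason is unknown, so in mouse cells at 72 hours this is only a suspicion. To settle it, split each spleen's cells among vehicle, 25-HC, cholesterol and both, and measure Ldlr, Hmgcs1, Fdft1 and Dhcr7 by qPCR midway and at harvest. Division with those genes still repressed probably reflects bypass. If they come back up, the rescue cannot establish starvation.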